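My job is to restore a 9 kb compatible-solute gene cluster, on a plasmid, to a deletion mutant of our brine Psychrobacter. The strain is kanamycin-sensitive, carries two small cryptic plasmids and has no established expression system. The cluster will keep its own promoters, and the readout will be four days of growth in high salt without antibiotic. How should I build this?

Promoter recognition would be the usual concern, but these promoters are returning to their own strain.

The foreign part is whatever keeps the construct copied. Origins depend on host proteins, so even one that suits many bacteria may be inert in the next. If I pick by reputation, I could finish a difficult assembly, get blank plates and wrongly blame the insert's size.

My reflex would be pBBR1MCS-2, but it can fail in Psychrobacter, probably because it isn't replicated, and adding a native replication region can fix that. Other people's results conflict, and it does complement in one strain at least, so I need to test ours.

I'll start with a mobilizable shuttle carrying a Psychrobacter replicon unrelated to our two residents, to avoid incompatibility. One derived from a large plasmid can carry inserts of this size, though it isn't proven superior. I'll mate it empty into the mutant, with plain pBBR1MCS-2 for comparison, and recover intact plasmid from purified colonies. Then I'll count how many remain resistant after four unselected days in high salt. The cluster goes in only after that.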